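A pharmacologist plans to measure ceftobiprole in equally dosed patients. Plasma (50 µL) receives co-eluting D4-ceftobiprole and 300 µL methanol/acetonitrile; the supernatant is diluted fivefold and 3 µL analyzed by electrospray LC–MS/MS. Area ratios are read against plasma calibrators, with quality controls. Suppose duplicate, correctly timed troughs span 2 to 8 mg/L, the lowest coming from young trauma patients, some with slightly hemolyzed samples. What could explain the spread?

Reading patients against plasma calibrators assumes that their plasma behaves like the calibration pool, which usually comes from healthy donors. Trauma plasma may contain more hemoglobin, lipids and other drugs, so residual material could suppress or enhance ionization differently. The method, however, only needs the drug-to-standard ratio to be preserved. Co-eluting D4-ceftobiprole experiences essentially the same suppression, and the roughly 35-fold dilution puts less than 0.1 µL of plasma on the column. Explaining your spread would require a fourfold difference between the responses of two nearly identical molecules, whereas a residual bias of roughly 10% is more realistic.

The method also assumes that the drug survives equally well before the standard is added. Beta-lactams can degrade during handling, and hemolysis releases cell enzymes. But turning 8 mg/L into 2 requires 75% loss, which is implausible with slight hemolysis and ordinary cold handling. Only some of the low samples are hemolyzed, too.

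The spread most likely reflects real differences in elimination, particularly augmented renal clearance in the young trauma patients. Ceftobiprole is cleared mainly by glomerular filtration, and troughs are very sensitive to its half-life. As a rough illustration, six hours of decline from 20 mg/L leaves 2.5 mg/L with a two-hour half-life and 8 mg/L with a 4.5-hour half-life. Body size and fluid resuscitation may contribute by changing distribution volume. I would compare the troughs with measured urinary creatinine clearance, since serum creatinine can miss augmented clearance, and expect the lowest troughs in the fastest filterers.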